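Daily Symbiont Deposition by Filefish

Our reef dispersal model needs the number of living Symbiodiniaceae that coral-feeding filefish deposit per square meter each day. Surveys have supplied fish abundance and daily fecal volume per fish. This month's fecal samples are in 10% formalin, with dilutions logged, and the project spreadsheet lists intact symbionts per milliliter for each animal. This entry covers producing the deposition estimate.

1. Recount the fixed samples after five minutes in 0.16% trypan blue, because the intact counts probably include dead cells. Symbionts alive at fixation reportedly stay golden-brown, while previously dead ones turn blue.
2. Run identically fixed healthy and heat-killed controls, because supporting evidence is sparse. Use the spreadsheet values, labeled as intact cells, only if the controls fail to separate.
3. Multiply the brown-cell concentration by the fixative and stain dilutions to recover fecal density. Average across fish, including zeros.
4. Multiply by daily fecal volume and fish per square meter. Report dye-excluding cells deposited, since growth remains untested.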